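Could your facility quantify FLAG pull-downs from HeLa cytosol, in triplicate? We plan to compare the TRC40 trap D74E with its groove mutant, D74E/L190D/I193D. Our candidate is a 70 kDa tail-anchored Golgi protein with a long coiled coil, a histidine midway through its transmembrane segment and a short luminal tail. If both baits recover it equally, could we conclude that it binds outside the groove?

We can run them, but that conclusion relies on a disabled control being a true zero. Such controls often keep some function, and what they still do gets credited to something else. People told to stop aiming in reaching experiments probably still aim a little, and this is scored as unconscious learning.

Your mutant still has a groove, so you could wrongly dismiss a real client. The aspartates seem to change what it accepts. Ordinary clients drop, even those with backup pathways, but golgins with a central transmembrane histidine stay or increase, possibly because the negative patch suits them. Your candidate has that residue.

Please add the opposite-charge bait, D74E/L190K/I193K. Use ultracentrifuged cytosol without detergent or crosslinker, divide client signal by bait signal, and confirm by blotting. Retention with aspartates but loss with lysines would suggest charge-sensitive groove binding. Only retention with both would point to another binding mode.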